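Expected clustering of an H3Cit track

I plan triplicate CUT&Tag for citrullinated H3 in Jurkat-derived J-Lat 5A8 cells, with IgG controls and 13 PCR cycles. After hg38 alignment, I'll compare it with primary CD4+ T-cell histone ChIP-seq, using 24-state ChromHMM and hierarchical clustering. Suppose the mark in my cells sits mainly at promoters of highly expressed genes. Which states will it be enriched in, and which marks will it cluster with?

I picture roughly 5,000 strongly active promoters of 2 kb each, totalling 10 Mb, or 0.3% of the genome. If even a tenth of the fragments land there, enrichment is roughly thirtyfold. Thirteen PCR cycles give at most 8,000-fold amplification, which is normal for CUT&Tag, and a million unique fragments would still supply about twenty per promoter, so complexity is unlikely to be limiting.

Could leukaemic chromatin spoil the comparison? Most highly expressed genes are housekeeping or shared T-cell genes, and promoter states vary much less than enhancers. Even if a generous quarter of the sites differed, enrichment would remain above twentyfold. Most would need to switch state to change the answer.

Tn5 also favours open promoters, and differences between assays could weaken correlations. With the mark really at promoters, though, accessibility bias mainly inflates a correct pattern, and IgG gives some measure of it.

I expect the strongest enrichment in active TSS and TSS-flanking states, weaker enrichment in active enhancers, and depletion in quiescent, Polycomb-repressed and heterochromatic states. H3Cit should cluster with H3K4me3, H3K9ac and H3K27ac, where included, less closely with H3K4me1, and away from H3K36me3, H3K27me3 and H3K9me3.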